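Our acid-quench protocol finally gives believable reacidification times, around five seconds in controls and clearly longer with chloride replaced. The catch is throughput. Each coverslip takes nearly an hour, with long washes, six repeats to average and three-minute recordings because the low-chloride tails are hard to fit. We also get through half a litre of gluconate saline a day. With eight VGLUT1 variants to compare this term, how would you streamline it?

I'd drop the three-minute recordings first. The decay during the acid pulse already gives you reacidification, whereas the long tail mixes it with retrieval. Then trim repeats and washes, aiming for 20 to 25 minutes per coverslip.

1. Record only what you fit. Keep a short baseline, a prestimulus acid pulse, the train and the poststimulus quench. Start with 15 to 20 seconds of acid for controls and about three time constants for low chloride, avoiding longer exposures that acidify the cytosol. Use the prestimulus acid level as the floor where traces return to it, and otherwise fit a free plateau or report the normalised initial slope and fraction remaining at a fixed time.

2. Reanalyse your existing data using only the first two or three repeats. If the estimates hold, stop there and average more boutons per field. Independent cultures add more statistical power than extra repeats.

3. Measure exchange with a dye and shorten washes accordingly. Keep around two minutes of dark recovery between trains, checking that baseline and peak return. Vesicles trap bath solution during endocytosis, so switch at a short, fixed interval before recording to limit changes in cytosolic chloride, and alternate the order.

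4. Run gluconate only when needed. A small chamber at 1 mL per minute, with a local pipette for fast acid delivery, should need about 20 mL per coverslip. Check that quenching still takes well under a second.

5. Screen all eight variants first, with two or three coverslips each from three cultures and wild type in every session. Save long recordings for the interesting ones. Finish with ammonium chloride to check expression, since differences there can mimic a phenotype.

Before committing, compare the short and full protocols on a few wild-type coverslips. If the low-chloride estimates disagree, restore recovery time first and then add repeats. If the tails matter to your question, keep one long recording per condition.

If those tails level off above baseline, check your HEPES. With gluconate and 20 to 25 mM HEPES, trapped buffer can keep glutamatergic vesicles from fully reacidifying. In the same pilot, try 5 mM HEPES in both salines, or non-buffering methanesulfonate in place of gluconate. Either may remove the plateau and ease fitting while preserving the slowing.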